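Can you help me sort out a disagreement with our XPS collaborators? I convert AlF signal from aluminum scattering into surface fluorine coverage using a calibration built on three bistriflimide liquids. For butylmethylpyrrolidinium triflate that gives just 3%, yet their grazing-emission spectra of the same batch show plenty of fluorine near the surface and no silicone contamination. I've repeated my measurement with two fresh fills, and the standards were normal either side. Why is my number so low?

Your calibration doesn't transfer between anions, so both measurements can be right. AlF signal depends on how readily AlF forms and escapes as well as on fluorine exposure, and your standards all share bistriflimide's chemistry. Despite having similarly exposed CF₃ groups, triflate can give roughly ten times less AlF, so your 3% is compatible with a fluorine-rich surface. The reason is uncertain, but triflate coordinates more strongly and may capture the aluminum.

Depth could also contribute, since even grazing XPS samples a nanometer or so and counts fluorine lying beneath butyl chains. However, fast aluminum probably penetrates those chains too, so even your bistriflimide signals aren't a direct measure of outermost coverage. Your repeats and their spectra make drift or contamination unlikely.

To check with your cation, run butylmethylpyrrolidinium bistriflimide and a short-chain triflate by both methods, keeping the ablation fluence fixed. If both triflates give little AlF relative to their XPS fluorine, that points to anion chemistry, and triflate needs its own standards. If only your original does, suspect burial, which low-energy ion scattering could check. Meanwhile, report a relative AlF yield rather than 3% coverage.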